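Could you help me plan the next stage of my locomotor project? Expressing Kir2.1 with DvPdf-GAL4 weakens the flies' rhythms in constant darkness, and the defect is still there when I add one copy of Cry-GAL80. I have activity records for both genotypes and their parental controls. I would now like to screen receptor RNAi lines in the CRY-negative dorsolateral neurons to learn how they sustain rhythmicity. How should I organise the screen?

Hold the screen until you know which neurons you silenced. A defect that survives this GAL80 could still come from PDF neurons.

GAL80 inhibits GAL4 by binding it, and strongly driven cells can escape even where the promoter is active. In your pairing, one copy blocks the fifth small ventrolateral neuron (s-LNv) and the CRY-positive dorsolateral neuron (LNd). The PDF-positive s-LNvs keep expressing despite containing CRY. The CRY-negative LNds seem to as well, though that evidence is thinner.

1. Image GFP in your exact genotype beside siblings without GAL80, co-staining for PDF and PER. Check dorsal projections as well as somata.
2. Add Pdf-GAL80, which does block this driver in PDF neurons. Confirm by imaging that they go dark while LNds remain.
3. Repeat the Kir2.1 recordings with both repressors.

If the defect persists, screen in that verified background. If it disappears, silencing PDF neurons was necessary for it, and an LNd screen is poorly justified. Recheck expression if you change any insertion or copy number.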